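Light-activated probes are meant to identify the RNAs that a small molecule binds, by bonding permanently to them. Building a capture tag into the probe saves a step, but can collect enough unrelated RNA to hide the target, probably because the tag or linker is slightly sticky. A minimal chemical handle works better. Equipment added for a later operation can thus distort the behaviour under study.

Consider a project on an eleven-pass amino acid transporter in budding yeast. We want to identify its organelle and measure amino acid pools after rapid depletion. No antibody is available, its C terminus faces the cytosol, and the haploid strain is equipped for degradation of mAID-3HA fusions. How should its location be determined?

Staining the degron's epitopes offers the same economy as the pretagged probe. The degron is needed only for destruction, yet accompanies the transporter throughout sorting, where interference could make a transit compartment look like home. In one parasite transporter, mAID-3HA leaves most of the protein short of its destination, although cells grow normally and small tags at that end are tolerated. Whether yeast does likewise needs checking.

The chemist can attach the capture tag afterwards, but an encoded degron is present from synthesis, so we need two strains. Tag the endogenous gene with a 1–4 kDa epitope in one, and with degron plus epitope in the other, matching linker and untranslated region. Assign the organelle by co-staining the first. Compare the untreated second against it, including endoplasmic reticulum and Golgi markers, before using it for depletion. Include untreated degron cells and auxin-treated parents in the amino acid measurements.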